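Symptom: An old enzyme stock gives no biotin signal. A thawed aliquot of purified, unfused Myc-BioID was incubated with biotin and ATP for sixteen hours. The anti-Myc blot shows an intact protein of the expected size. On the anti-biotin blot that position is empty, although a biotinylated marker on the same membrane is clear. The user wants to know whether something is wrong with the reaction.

Treat this as a failed reaction. An empty lane is normal for unfused AirID, which does not detectably biotinylate itself and needs testing on another protein. This stock is BioID, however, which should label itself within sixteen hours. The Myc band and marker show that the protein is present and detection works. Repeat with fresh ATP and biotin, running a trusted BioID aliquot alongside. If the band returns, replace the old reagents. If only the trusted aliquot becomes labelled, replace the enzyme stock.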